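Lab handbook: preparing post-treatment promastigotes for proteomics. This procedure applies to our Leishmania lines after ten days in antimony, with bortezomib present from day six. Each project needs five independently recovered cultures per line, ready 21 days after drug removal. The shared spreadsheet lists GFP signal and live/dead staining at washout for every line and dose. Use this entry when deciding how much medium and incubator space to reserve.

1. Pilot regrowth for each line, dose and schedule. The spreadsheet cannot predict it, because arrested cells can stain as live yet never divide, while nearly empty cultures can recover.
2. Include antimony-only controls and record absolute viable counts. Controls show that recovery is possible, and absolute counts expose baseline differences.
3. Inspect washed, independent cultures weekly for motile, multiplying cells. Calculate p as the fraction regrown by day 21, with a binomial interval, since small pilots are imprecise.
4. Reserve n flasks so that P[Binomial(n, p) ≥ 5] is at least 0.90. This means 30 at p = 0.25 or seven at p = 0.9. Starting only 5/p often falls short by chance.
5. Without a pilot, assume 20–25% for sensitive lines that stay arrested and about 90% for resistant lines that resume growth. Test lower values too, because these figures are thinly supported and apply only to promastigotes on this regimen.
6. Passage positives to confirm sustained growth. Retain negatives and record "no regrowth by day 21", because some may recover later.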